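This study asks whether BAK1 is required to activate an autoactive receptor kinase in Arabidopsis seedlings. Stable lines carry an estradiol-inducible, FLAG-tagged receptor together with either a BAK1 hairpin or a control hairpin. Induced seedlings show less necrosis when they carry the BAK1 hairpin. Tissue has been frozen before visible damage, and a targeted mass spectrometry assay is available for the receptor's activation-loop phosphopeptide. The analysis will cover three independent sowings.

Receptor abundance will be assessed before either necrosis or phosphopeptide intensity is interpreted. Depleting a co-receptor can reduce receptor accumulation, as with BAK1 and SOBIR1, even where disabling the receptor's own kinase increases it. Both readouts could therefore fall without any change in activity per molecule. Evidence for this effect is narrow, so its direction will be measured here.

1. We will immunoprecipitate receptor from equal total protein and quantify several unique receptor peptides that are not subject to modification. If abundance falls, the hairpin phenotype will be reported as confounded. If it holds or rises, this concern will be dismissed.

2. Following any fall, we will measure receptor transcripts and an unrelated membrane protein before suggesting destabilisation. Related SERK transcripts will also be checked.

3. We will introduce empty vector, wild-type BAK1, or untagged dominant-negative BAK1 into the unsilenced receptor line. D416N lacks kinase activity, whereas C408Y retains most activity but impairs immunity. Both compete with endogenous BAK1 while leaving co-receptor protein present.

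4. We will confirm comparable receptor abundance across these lines, adjusting induction where necessary, and then score necrosis.

5. The primary endpoint will be phosphopeptide peak area divided by the summed areas of the receptor reference peptides in the same sample, with empty vector set to 100%. Kinase-dead receptor will indicate background. Log ratios will be compared with sowing as a block. Samples containing too little receptor will be reported as unquantifiable.

6. We will also test the variants on a ligand-triggered response in the same pathway, if one is available.

Lower necrosis and lower phosphorylation per receptor with the variants than with wild-type BAK1 will support a signalling requirement. They will not establish direct transphosphorylation or the order of events.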